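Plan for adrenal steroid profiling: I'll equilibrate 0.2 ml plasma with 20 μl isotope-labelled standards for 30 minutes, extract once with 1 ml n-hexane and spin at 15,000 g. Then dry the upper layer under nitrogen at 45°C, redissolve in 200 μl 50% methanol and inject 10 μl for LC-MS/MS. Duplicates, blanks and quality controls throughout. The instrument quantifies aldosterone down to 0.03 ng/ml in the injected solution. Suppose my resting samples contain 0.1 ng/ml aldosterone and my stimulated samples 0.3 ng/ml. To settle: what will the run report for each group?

Let's start with the volumes. We take 0.2 ml of plasma and finish in 0.2 ml, so there is no concentration step. With perfect recovery we would inject 0.1 and 0.3 ng/ml. To reach the 0.03 ng/ml limit, we need 30% recovery for resting samples and 10% for stimulated ones.

Now, what does hexane extraction rely on? It suits greasy molecules such as sterols, fat-soluble vitamins and, reasonably well, progesterone. Aldosterone shares the steroid skeleton but carries five oxygens, including hydroxyl groups that hexane cannot hydrogen-bond with. It strongly prefers water. With about five volumes of solvent, we would need a hexane-to-water partition coefficient above 0.02 even for 10% recovery. A rough estimate is a few thousandths or less, giving around 1% recovery at best. We would inject roughly 0.001 and 0.003 ng/ml or less, and discard nearly all the aldosterone with the plasma.

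Can the labelled standard rescue us? It stays behind in the same proportion. That corrects the ratio when both peaks are measurable, but it cannot restore a missing analyte signal.

So we should expect both groups to be reported as below the quantification limit, probably undetected, with the threefold rise invisible. The aldosterone internal standard will be very weak and its extracted quality controls should fail, even though less polar steroids may look fine. We should switch to methyl tert-butyl ether, ethyl acetate or reversed-phase solid-phase extraction, confirm absolute recovery with spikes before and after extraction, and redissolve in 50 to 100 μl for extra margin.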